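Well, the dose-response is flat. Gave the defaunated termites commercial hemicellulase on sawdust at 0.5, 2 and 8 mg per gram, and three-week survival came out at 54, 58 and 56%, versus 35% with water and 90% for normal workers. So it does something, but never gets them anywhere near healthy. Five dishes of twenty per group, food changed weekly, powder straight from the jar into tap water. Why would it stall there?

Most likely hemicellulose digestion is no longer limiting, even at 0.5 mg. The lost protists also digested cellulose and fermented it to acetate, the termite's main fuel, and hemicellulase can't replace that.

The powder's carrier, often maltodextrin or lactose, could also be feeding them, though I'd expect some dose dependence. Or the enzyme may die early in the week, leaving every dose with the same gap.

Next, compare 0.5 mg alone, boiled, with added cellulase, and replaced every two days in dilute buffer at the supplier's recommended pH. Improvement with cellulase or fresh food identifies the fix, while equal rescue by boiled powder implicates carrier or protein. Even a little accessible protein might help termites that digest poorly, so if boiled powder beats water, try serum albumin matched to its protein content.

Include a glucose-fed group and one refaunated by nestmates. If only refaunation restores survival, they need other symbiont functions. If it fails too, suspect damage from defaunation.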